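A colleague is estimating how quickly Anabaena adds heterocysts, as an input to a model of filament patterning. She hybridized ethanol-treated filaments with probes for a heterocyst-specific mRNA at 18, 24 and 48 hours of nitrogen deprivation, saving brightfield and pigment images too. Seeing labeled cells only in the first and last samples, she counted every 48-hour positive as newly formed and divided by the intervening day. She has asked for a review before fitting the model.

This rate is probably inflated. Heterocysts that are blank at 24 hours can be detectable again at 48, perhaps because their envelopes become more permeable with age, so labeling does not establish youth. Reclassify the cells without viewing the probe channel, separating thick-enveloped mature heterocysts from low-pigment proheterocysts that lack such envelopes. Estimate recruitment from those morphological counts over time, allowing for filament growth. Then overlay the signal and tabulate labeling within each class. The share of mature cells that recover is unknown, so no fixed correction can rescue the original count.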